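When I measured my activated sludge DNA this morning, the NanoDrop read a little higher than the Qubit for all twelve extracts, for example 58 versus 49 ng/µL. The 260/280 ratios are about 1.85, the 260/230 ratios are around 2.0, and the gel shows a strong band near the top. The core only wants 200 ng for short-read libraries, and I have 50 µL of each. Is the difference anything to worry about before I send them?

No, that difference is normal, so go ahead and send them. The NanoDrop counts everything absorbing at 260 nm, including RNA, while the Qubit measures double-stranded DNA. Your ratios and gel indicate clean, intact extracts.

Put the Qubit values on the form. At 49 ng/µL, 200 ng is just over 4 µL, so send 15 to 20 µL, or the core's minimum volume if higher, and freeze the rest.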